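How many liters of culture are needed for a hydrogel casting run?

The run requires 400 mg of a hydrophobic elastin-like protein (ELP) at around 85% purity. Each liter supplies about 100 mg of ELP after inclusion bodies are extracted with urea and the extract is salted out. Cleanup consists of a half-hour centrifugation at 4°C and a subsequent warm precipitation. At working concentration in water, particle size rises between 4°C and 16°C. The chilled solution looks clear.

Settle the cold-spin duration before ordering medium. Four liters would suffice only with complete recovery, but clear solutions can hold early aggregates that gradually sediment. Writing off the whole batch is equally mistaken, since most ELP remains in the liquid at the onset of aggregation.

Use liters = 400 ÷ (100 × recovery). Allowing about 65% recovery for half an hour gives a little over 6 liters, while 80% for a brief spin gives 5. Add a margin for later handling. These allowances come from gel estimates for a single protein, so establish your own as follows.

1. Confirm the aggregation range for this batch by dynamic light scattering at working concentration, rising from 0°C in 2°C steps. Treat sizes as trends.
2. Precipitate the extract with the lowest effective ammonium sulfate concentration, trying 0.4 M, and drain off the urea. Do not add urea back to protect yield, because at 4 M it can prevent precipitation even at 50°C.
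3. Take up each gram of pellet in about 7.5 ml of cold water.
4. Centrifuge portions at 17,000 g and 4°C for 2, 5, 10, 20 and 30 minutes, checking each for warming.
5. Measure the ELP bands from pellets and supernatants by densitometry, adjusting for dilution and volume. Recovery is 1 − (pellet ELP ÷ total ELP).
6. Adopt the briefest spin that removes contaminants, beginning with 2 minutes. This choice is your main control over the loss.
7. Hold that supernatant for 30 minutes at room temperature, then centrifuge for 20 minutes at 25°C.
8. Redissolve the pellet, check purity by gel and nucleic acid by A260/A280, and recalculate the culture volume from your measured recovery.

Salting out alone gives more product, but its purity of roughly 60% would miss this specification.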